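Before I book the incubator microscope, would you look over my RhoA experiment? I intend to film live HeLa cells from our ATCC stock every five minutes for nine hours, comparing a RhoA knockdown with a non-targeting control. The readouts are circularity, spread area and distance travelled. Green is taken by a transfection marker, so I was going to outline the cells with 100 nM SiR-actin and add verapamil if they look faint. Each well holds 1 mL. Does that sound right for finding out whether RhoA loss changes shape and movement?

The usual approach is to keep SiR-actin low and rescue the signal with verapamil, but this changes the outlines you want to measure. In live HeLa cells, including ATCC stocks, even 100 nM SiR-actin causes membrane blebbing and bright actin aggregates within six hours. Verapamil brings on aggregates and extensive blebbing as early as one hour. Raising the dose is no escape, because 500 nM also slows migration. Your non-targeting control would be distorted too, so you would be measuring what RhoA loss does to cells already disturbed by their stain.

The change that matters most is to use SiR-XActin. In HeLa cells it largely avoids these artefacts and has no significant effect on migration or division timing. It also labels more evenly and about five times faster. Its much weaker binding to actin may explain why it is gentler, but the switch works whatever the reason.

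1. Prepare SiR-XActin at 1 µM in your normal culture medium. For a 1 mM stock, that is 1 µL per mL. A short migration assay would need only 500 nM, but yours is a long time-lapse.
2. Leave verapamil out of every well.
3. Give the knockdown and control cells the same labelling medium, and return them to the incubator for about two hours.
4. Move the plate to the warmed microscope without washing. The probe binds weakly and needs to stay in the medium, so any replacement medium must also contain 1 µM.
5. Excite near 652 nm and take a frame every five minutes, with identical settings for both groups.
6. Extract circularity, area and track length from the outlines as you planned.

Book the nine hours, and start both groups in 1 µM SiR-XActin two hours before your slot, with no verapamil and no wash.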